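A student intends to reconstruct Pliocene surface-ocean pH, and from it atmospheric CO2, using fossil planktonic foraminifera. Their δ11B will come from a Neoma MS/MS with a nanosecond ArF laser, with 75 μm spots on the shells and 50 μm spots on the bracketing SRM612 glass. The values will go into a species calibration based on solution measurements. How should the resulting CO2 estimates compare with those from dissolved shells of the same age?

Set the shell and glass beams to the same size before collecting any data for the reconstruction.

**1. What would the original plan do to the CO2 estimates?**

It would push them too low. On this instrument, a carbonate beam wider than the glass beam raises measured δ11B. Higher δ11B gives higher calculated pH and, with other inputs fixed, lower CO2. The solution calibration does not remove that error.

**2. Doesn't plasma loading predict the reverse?**

Yes, a plasma-loading model predicts lower δ11B, and values do fall on Neptune instruments. On the Neoma MS/MS they rise, although the cause is unsettled. Correcting for an assumed fall would drive the CO2 estimates lower still.

**3. How should the student obtain suitable values?**

Ablate shells and glass at 80 μm, about 4.5 J/cm² and 12 Hz. Expect reproducibility better than 1‰ once 11B is around 40 mV. Run a carbonate standard the same way, choosing one that ablates similarly if the shells ablate very fast. When it agrees with its accepted δ11B within uncertainty, convert the shell values to pH and CO2.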